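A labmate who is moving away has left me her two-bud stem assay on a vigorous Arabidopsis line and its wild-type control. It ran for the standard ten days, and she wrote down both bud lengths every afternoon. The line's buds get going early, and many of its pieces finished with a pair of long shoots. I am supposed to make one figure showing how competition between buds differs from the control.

Did those shoots grow at the same time? Ten days feels safe, but in a fast line one shoot can dominate, stop and be caught up within that window. The relative growth index, longer shoot over both shoots combined, could then slide from near 1 to near 0.5 and hide the inhibition.

So my main panel will show each piece's top length against its bottom length, with consecutive afternoons connected. I'll tally diagonal routes as simultaneous, routes along an axis as dominant, and sharp turns from an axis toward the diagonal as sequential. Only an excess of simultaneous routes would suggest weaker competition. For the turning routes, I'll check the growth curves for a second shoot starting as the first slows, and look for an index that climbs and then sinks.

I'll calculate the index only for pieces with a bud exceeding about 2.5 mm/day, and list percentage active, lag and maximum speed separately. Handover is known from only a few lines, so this one may show none. In that case the day-ten index stands.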